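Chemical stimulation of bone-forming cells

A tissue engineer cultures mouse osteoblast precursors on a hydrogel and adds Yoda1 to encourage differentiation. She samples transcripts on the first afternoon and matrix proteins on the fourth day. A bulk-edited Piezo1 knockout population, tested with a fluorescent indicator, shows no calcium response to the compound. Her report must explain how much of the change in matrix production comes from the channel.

Answering "all of it" could credit the channel with effects it never caused. The indicator reports minutes of activity, whereas prolonged exposure may engage other pathways, even for calcium-regulated markers. Deletion often does eliminate Yoda1 responses as late as four days. It can also weaken early transcription while only partly reversing later protein changes. Evidence for such persistence is limited and laboratories differ, so each culture system needs its own test.

Expose knockout and scrambled-guide cultures in parallel to several doses and time-matched vehicle, using at least three independent experiments. Verify calcium loss at every passage, with ATP as a positive control. Then calculate, separately for each endpoint,

R = log(treated/vehicle in knockout) / log(treated/vehicle in control).

This retained fraction is zero for a fully dependent response and one for an independent response. Report its uncertainty, which grows as the control response shrinks, and test the genotype-by-treatment interaction, matching by experiment.

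Only the eliminated portion can be assigned to Piezo1. The remainder may reflect surviving functional cells or off-target action, and validated null clones are needed to distinguish them.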